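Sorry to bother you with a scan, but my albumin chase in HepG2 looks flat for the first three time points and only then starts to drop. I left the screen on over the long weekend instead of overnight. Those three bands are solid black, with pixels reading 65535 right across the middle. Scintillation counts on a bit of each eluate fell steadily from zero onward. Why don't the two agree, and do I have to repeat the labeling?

Your scan is saturated, and you almost certainly don't need to repeat the labeling. A 16-bit image can't record anything above 65535, so after that long exposure all three bands hit the ceiling and look alike despite holding different amounts of label. The scintillation counter was still in range, which is why it shows the early fall.

The clipped values can't be recovered from that file, but the gel is still good:

- Erase the screen thoroughly, since strong bands can leave ghosts, and expose the same gel overnight. Assuming this is 35S, its 87-day half-life means you've lost very little signal.
- Check that the darkest pixels in the zero lane are comfortably below the limit, say under 50000. If they aren't, expose for a few hours or lower the PMT voltage.
- If the late bands become too faint, take a short and a long exposure and scale them using bands that are in range on both.

Then quantify from the raw file with local background subtraction, normalize to time zero, and overlay the scintillation counts. The curves should now agree reasonably well, though the counts also include anything that came down with the albumin. If you no longer have the gel, run any leftover eluate before considering a new labeling.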